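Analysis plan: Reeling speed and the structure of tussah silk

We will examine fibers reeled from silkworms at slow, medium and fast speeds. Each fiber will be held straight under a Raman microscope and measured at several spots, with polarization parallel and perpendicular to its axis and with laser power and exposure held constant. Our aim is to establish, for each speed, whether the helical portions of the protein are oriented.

Classification will rest on the helical bands at 1266, 1241 and 1416 cm⁻¹ together with helical amide I at 1658 cm⁻¹. Amide I is insufficient because axial α- and 3₁-helices polarize it in opposite senses, so an ordered mixture may appear isotropic. Evidence for this cancellation is limited, and we will test for it at each speed.

Paired spectra will be fitted jointly over 1150–1750 cm⁻¹ with shared peak positions, widths and shapes, retaining relative intensities. Heights will give P = (I∥ − I⊥)/(I∥ + I⊥). Replicates and about 15 refits from perturbed starting values will supply uncertainties. The following rules will apply.

1. Near-zero amide I with clearly polarized 1266 and 1416 bands will indicate orientation, probably involving both helix types.
2. Opposite signs at 1658 and 1266 will identify the dominant type, assuming axial alignment, with positive amide I meaning α and negative meaning 3₁.
3. "Consistent with random" will require all four bands to be near zero with small errors.
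4. Anything else will be inconclusive, including polarization confined to 1241, which overlaps a β-sheet signal.

We will not estimate helix proportions, which these data cannot separate from degree of alignment.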